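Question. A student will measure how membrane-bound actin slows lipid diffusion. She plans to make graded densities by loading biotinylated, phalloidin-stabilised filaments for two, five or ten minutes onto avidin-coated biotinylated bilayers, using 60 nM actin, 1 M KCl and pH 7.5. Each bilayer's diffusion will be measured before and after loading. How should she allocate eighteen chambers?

Model answer. Variation between bilayers is the familiar concern, but each supplies its own baseline.

All her treatments, however, share one highly concentrated additive. Sheer abundance lets a supposed bystander change a process, much as the acetate buffer used in native mass spectrometry slows the enzymatic building of iron-sulfur clusters, perhaps by occupying an enzyme's substrate site.

Here the bystander is KCl, which probably screens the attraction that delivers actin to avidin. Even ten minutes at 1 M leaves little bound. Her three groups would all be nearly bare, and replication would only strengthen an unfounded conclusion that actin has no effect.

She cannot assume that high salt spares biotin capture. She should load avidin at 50 mM KCl, or keep 1 M and use native streptavidin or neutravidin, the latter working at either level. Three chambers can establish additions that give distinct densities, since avidin saturates within minutes. Three more should test specificity with unbiotinylated filaments. The other twelve provide four replicates at each density, confirmed by TIRF.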